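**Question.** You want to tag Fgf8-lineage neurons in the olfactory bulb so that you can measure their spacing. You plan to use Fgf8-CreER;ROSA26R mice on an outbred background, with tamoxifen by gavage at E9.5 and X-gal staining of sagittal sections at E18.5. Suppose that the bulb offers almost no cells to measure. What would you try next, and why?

**Model answer.** The cells are found indirectly, through a tag activated in their ancestors. Such tags reveal only those descendants whose ancestors were caught and which still express them. Here the tamoxifen pulse determines the first condition and ROSA26R the second, so the project could be dropped for lack of neurons that are actually present.

A blank bulb does not prove that the lineage supplies none. I would examine recombination first, as ROSA26R labels the bulb well with suitable drivers. I would remove any neomycin cassette and try E8.5, because waiting until E9.5 can greatly reduce bulb labeling in this lineage.

ROSA26R may also miss some Fgf8-lineage neurons, for unknown reasons. Findings vary between labs, so I would check with a separate cross to the neuron-only reporter Tau-lox-STOP-lox-mGFP-IRES-nLacZ, matching tamoxifen, age and section levels. If it revealed additional neurons, I would use it to measure spacing.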